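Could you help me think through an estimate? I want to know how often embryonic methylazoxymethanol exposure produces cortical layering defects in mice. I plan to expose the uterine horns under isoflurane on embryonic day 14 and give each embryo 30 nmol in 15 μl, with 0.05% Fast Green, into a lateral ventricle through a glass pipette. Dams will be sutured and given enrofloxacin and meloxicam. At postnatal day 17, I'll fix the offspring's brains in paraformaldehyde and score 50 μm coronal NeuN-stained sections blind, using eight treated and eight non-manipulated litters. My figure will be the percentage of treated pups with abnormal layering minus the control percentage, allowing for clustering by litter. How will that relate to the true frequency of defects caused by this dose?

Let's follow the dose from the pipette to the final percentage. We start with 15 μl, but an embryonic day 14 mouse ventricle tolerates roughly 1 to 2 μl, and the whole brain is only a few tens of microlitres. Most of our injection must therefore distend the ventricles, tear tissue or escape into the amniotic fluid. Fast Green will show that some arrived, but not how much stayed, so we lose control of the brain dose.

Next we reach the cortex, where neurons are migrating along radial glia anchored at the ventricular surface. A fine puncture with a small volume usually leaves little more than a local track. Here, though, we are forcing in around ten times the usual volume, which can rupture that surface and cause hydrocephalus, cortical thinning and misplaced neurons. NeuN shows where neurons ended up, whatever put them there. Our non-manipulated litters experience none of this, so the subtraction credits all the injury to the drug. Even damage in one survivor in five would add up to 20 percentage points, and at this volume that much is quite plausible.

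Then we have to get the pups to postnatal day 17. Many will probably be resorbed, stillborn or eaten, and the worst affected will drop out preferentially. Those losses and the leakage pull our figure down, but we have no reason to expect them to cancel the injury.

So we should expect the figure to overstate drug-caused defects among surviving pups, if enough survive to score, and it won't give us the true frequency for 30 nmol. We should deliver that amount in about 1 μl, which means 30 mM, and compare it with litters given the same volume of vehicle and Fast Green, with identical surgery and medication. We should also count embryos injected, pups born and pups scored, and report survival alongside the defect rate.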